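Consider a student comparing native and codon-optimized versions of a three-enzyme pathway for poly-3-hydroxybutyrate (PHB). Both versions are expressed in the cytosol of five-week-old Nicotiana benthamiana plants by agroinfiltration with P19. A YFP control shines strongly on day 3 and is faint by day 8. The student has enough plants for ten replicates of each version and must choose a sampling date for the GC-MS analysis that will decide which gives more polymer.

A leaf's PHB content is the running total of slow synthesis, so it lags well behind protein expression. At the fluorescence peak, both versions may yield nothing detectable, and sampling then to escape toxicity can waste the comparison. The student should instead deliver fresh, identical mixtures to the original sites, including pathway-free controls, on day 5 and collect tissue on day 13. The native reference must exceed the controls and the quantification limit before yields are compared. Whether a shorter run or a single infiltration would suffice is unsettled and requires a pilot experiment.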